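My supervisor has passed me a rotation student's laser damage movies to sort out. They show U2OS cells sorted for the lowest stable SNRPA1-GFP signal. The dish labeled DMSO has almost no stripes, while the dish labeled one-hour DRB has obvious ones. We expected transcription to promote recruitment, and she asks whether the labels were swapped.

I'd expect exactly this with correct labels. Scarce SNRPA1-GFP is probably tied up in splicing, and stopping transcription frees some to reach damage.

I'll repeat the pair with 50 μM DRB, adding a separate hour in 100 nM spliceostatin A and untreated cells expressing two to four times more. If both additions also give stripes at matched damage, a limited free pool is plausible. That evidence is indirect, so I'll check for faster photobleaching recovery in undamaged, drug-treated nuclei. None of this would establish that endogenous SNRPA1 normally accumulates.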